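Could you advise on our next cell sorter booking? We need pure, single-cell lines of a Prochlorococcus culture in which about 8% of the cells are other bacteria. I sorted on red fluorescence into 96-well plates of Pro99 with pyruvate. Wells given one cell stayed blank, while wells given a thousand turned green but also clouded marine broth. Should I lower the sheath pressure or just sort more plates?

Grow the single cells on a membrane above living helper bacteria before booking more sorting. Isolated Prochlorococcus often depend on heterotrophs, and antioxidants such as pyruvate only partly substitute. Your cleanest wells therefore probably lacked support. A membrane allows chemical exchange while keeping helpers out of your colonies.

Prepare 0.3% low-melting agarose in seawater with Pro99 nutrients, 1 mM fresh sodium sulfite and 6 mM sodium bicarbonate. At 35°C, mix in exponentially growing Alteromonas to 100,000 cells/mL and pour. Just before spotting, cover the set gel with a 0.2 µm polyethersulfone filter. Pipette 10 µL drops averaging 5, 2.5 and 1.25 cells, then leave them in laminar flow until completely dry, usually 30–60 minutes. Any remaining liquid lets stray bacteria spread and multiply.

Seal and incubate under your usual conditions for four to six weeks. Pick from the sparsest spots and verify purity with broth and SYBR Green. Colony numbers close to the input support clonality, whereas a large shortfall leaves it uncertain. Some strains fail, so include separate undiluted spots and change helpers if only those grow.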